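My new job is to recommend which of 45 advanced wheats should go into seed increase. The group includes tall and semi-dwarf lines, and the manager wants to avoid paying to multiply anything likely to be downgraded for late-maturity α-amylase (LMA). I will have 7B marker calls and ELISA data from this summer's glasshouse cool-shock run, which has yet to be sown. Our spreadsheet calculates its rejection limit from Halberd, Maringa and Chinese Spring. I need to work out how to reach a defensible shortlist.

The whole shortlist hangs on those three staying low, and I can't assume they will. At one site, where glasshouse days peak around 28°C beforehand, a summer shock is known to bring out LMA in them. If that happens here, the spreadsheet will quietly raise its limit and I could recommend multiplying a susceptible wheat. The picture varies from lab to lab, so I need evidence from our own run.

First, I'll request about four pots of each standard, plus the same of Hartog, Janz and a susceptible semi-dwarf. Half their tillers will take the shock with the candidates, and half will go without.

Second, I'll read the unshocked standards. High values there send me looking for sprouting, another stress or ELISA background before I score anything.

Third, I'll compare the halves. If the shocked standards remain low and the shocked susceptible is high, the spreadsheet can stay as it is. If that susceptible is also low, I'll ask for a repeat. If the standards clearly go up, they come out of the formula. I won't have learned the reason for the rise, but I don't need it for this decision.

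Fourth, if I need a replacement limit, I'll start by trying shocked Hartog and Janz. The case for them is working experience that they usually stay down, so I'll require both to be near their unshocked values, with the shocked susceptible high.

Fifth, I'll hold any tall candidate that misses this limit for an unshocked retest. It might be just as resistant as Halberd, whereas a susceptible tall will show LMA on its own.

I'll tell the manager that summer rankings tend in practice to carry over poorly to the field. Resistant 7B alleles still give the lowest average LMA after a summer shock, so I'll recommend the lines that clear the checked limit or the retest, putting carriers first.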